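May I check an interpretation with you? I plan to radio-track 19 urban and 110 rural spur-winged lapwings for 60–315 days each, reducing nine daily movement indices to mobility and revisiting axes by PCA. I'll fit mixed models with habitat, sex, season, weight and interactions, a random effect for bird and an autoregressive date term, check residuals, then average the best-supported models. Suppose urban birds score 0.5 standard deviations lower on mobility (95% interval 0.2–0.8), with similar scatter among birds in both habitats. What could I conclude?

You could conclude that urban lapwings in your study population are less mobile than rural ones, by about half a standard deviation after accounting for sex, season and weight. The data would be compatible with anything from a small to a fairly large reduction.

The first thing I find myself checking is 19 birds against 110. Could that imbalance create the difference? A mixed model doesn't push a group's mean downwards because the group is small. It estimates that mean less precisely, and your interval already reflects this. For a simple comparison of means, 19 against 110 gives roughly the precision of 32 birds in each habitat, which is a respectable sample.

Unequal numbers would become troublesome if the groups also had quite different variances. If urban birds were much more variable, for instance, a pooled variance dominated by rural birds would make the interval too narrow. But you have similar scatter among birds in both habitats, so that doesn't apply. Nor are you treating thousands of tracking days as independent animals, since the bird effect handles repeated measurements and the autoregressive term handles the resemblance between successive days.

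What about the PCA? Rural birds will contribute most to the loadings, but every bird is then scored on the same axis, and that weighting gives no reason for urban birds to score lower unless their movements actually differ. So I see no need to discard rural birds or reweight the analysis.

I'd write it as an association with habitat: “Urban lapwings had lower daily mobility than rural lapwings, with a model-averaged difference of 0.5 standard deviations (95% interval 0.2–0.8; 19 urban and 110 rural birds).” Put the loadings alongside it so readers can see what lower mobility means in terms of your original indices.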